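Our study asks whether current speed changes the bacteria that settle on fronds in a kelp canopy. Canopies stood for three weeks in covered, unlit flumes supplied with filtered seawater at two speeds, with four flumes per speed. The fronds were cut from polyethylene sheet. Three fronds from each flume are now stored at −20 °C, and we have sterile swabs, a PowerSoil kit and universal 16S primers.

We will swab the fronds and extract the swabs by bead beating. That choice would need rethinking on real seaweed, where rubbing damages host cells and releases chloroplast DNA that competes for 16S reads. There, a detergent–enzyme wash, a slow clearing spin and bead-free extraction can help. Our fronds are polyethylene, so they have no host cells to rupture and no kelp alginate to inhibit PCR. The standard workflow is appropriate.

We will rub an equal area of each frond firmly for a fixed time, then follow the PowerSoil instructions. Samples from both speeds will be randomized across extraction batches, and unused swabs and reagent blanks will be sequenced alongside them.

After quality filtering, we will infer sequence variants, screen for contaminants against the blanks and remove nonbacterial assignments as usual. Sequencing depth needs no allowance for host reads. Because speed was applied to whole flumes, we will average relative abundances within each flume. We will then compare speeds by PERMANOVA on Bray–Curtis dissimilarities and check whether dispersion differs between groups.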